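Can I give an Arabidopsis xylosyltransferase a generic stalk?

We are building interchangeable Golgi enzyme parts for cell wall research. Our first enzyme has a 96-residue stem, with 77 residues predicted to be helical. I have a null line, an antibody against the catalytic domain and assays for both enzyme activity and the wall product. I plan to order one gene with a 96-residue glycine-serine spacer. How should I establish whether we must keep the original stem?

A helix advances about 1.5 Å per residue, whereas an extended flexible chain advances about 3.5 Å. Your spacer therefore changes geometry along with sequence. Spacers can be too long or too short, and one about half the native count may work where yours fails. The most important change is to order several lengths now.

1. Use your structure prediction to estimate an intermediate: (1.5 × helical residues ÷ 3.5) + nonhelical residues. You get 33 + 19 = 52, which fits the other rough guide of 50–60% of the native count.

2. Order spacers of about 4, 52 and 96 residues, with 52 as the favorite.

3. Express all three and wild type in the null line. Measure wall product and lysate activity per amount of enzyme. Count cleaved bands likely to hold the whole catalytic domain, since leaving them out can inflate specific activity.

4. Image each with Golgi and endoplasmic reticulum markers. A weak variant stuck in the reticulum may have a folding or trafficking problem that another length could fix.

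5. Decide from the best spacer. One full rescue shows that activity does not require the original sequence in your conditions, while one failure says little. If nothing rescues, sample lengths near the best. Cross-check with single-helix deletions and a soluble stemless enzyme, which may be active even if its anchored counterpart is not.

6. Examine stability by cycloheximide chase and assembly by co-immunoprecipitating differently tagged copies. A fully active replacement can still be degraded quickly or associate poorly, which matters for a reusable part.

The evidence for the intermediate starting point is thin, and the formula matches only maximum reach, although flexible chains usually coil. Your series will show whether it suits a plant enzyme. Check that the stem contains no folded domain, and confirm any rescue at native expression, where it may be weaker.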